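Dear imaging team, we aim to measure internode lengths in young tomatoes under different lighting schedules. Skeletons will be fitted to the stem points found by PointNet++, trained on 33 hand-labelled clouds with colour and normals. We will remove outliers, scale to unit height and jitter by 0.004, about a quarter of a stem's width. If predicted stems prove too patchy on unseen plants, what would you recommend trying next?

Thank you for the outline. We notice that your perturbation is sized to keep the object of interest intact. That seems prudent, but when training examples are few, preserving their fine detail probably also preserves a model's ability to recite them. It then has little incentive to learn the signs that carry over to new cases.

With displacements of a quarter of their width, your 33 stems remain just where the network last saw them. It may lean on those locations at the expense of colour and normals, and mislabel stems elsewhere. Broken skeletons would then cost you internodes, and might persuade you that the trait cannot be automated.

Our first trial would be jitter several stem widths across. Expect almost nothing from 0.004, whereas 0.04-0.11 can improve stem F1 by something like 15 points. The training plants will look destroyed, but the clouds you measure are never jittered, so their geometry is safe. The evidence is modest and concerns segmentation, so any gain in length accuracy needs checking.

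Please compare σ = 0, 0.02, 0.04, 0.08 and 0.12 over several seeds. Derive normals from the undisturbed points, then have the loader add new Gaussian noise to the coordinates on every pass, with no clipping. Go beyond 0.12 if validation stem F1 is still increasing. Once it levels out, adopt a value from that region and confirm both stem F1 and internode lengths on a few reserved plants.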